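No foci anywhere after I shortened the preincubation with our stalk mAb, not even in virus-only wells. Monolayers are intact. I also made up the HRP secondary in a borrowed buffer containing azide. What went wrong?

It's almost certainly the azide, which inhibits HRP. A shorter preincubation wouldn't affect virus-only wells, and your foci are probably still there.

1. Wash the plates four or five times with azide-free PBS or your usual wash buffer.
2. Add freshly diluted secondary in azide-free buffer for an hour, then wash and develop. If staining is weak, repeat from the primary.
3. While that incubates, add a little of the fresh secondary to some substrate. It should color quickly. If it doesn't, replace the substrate or conjugate.

If the reagents work but virus-only wells stay blank, stain a known positive plate with the same primary. Foci there point to the infection step, so check the virus dilution and trypsin. Judge the shorter preincubation only once the controls are back.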